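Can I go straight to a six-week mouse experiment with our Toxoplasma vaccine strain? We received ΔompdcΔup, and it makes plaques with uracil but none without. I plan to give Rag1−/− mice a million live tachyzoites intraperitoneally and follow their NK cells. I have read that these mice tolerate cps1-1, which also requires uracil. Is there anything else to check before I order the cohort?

Yes. Plaque tests miss slow growth on trace uracil, which needs no reversion. Your strain starts dividing near 1 µM, roughly thirtyfold below cps1-1. Expect that dose to multiply and kill Rag1−/− mice within about three weeks, probably through host uracil, although that is unproven.

Wash both strains, infect fibroblasts, and add zero or 0.25–512 µM uracil in twofold steps. Count parasites per vacuole at 32 hours, and compare where each first exceeds its zero-uracil control. Choose the strain needing more uracil, then pilot it for at least four weeks with humane endpoints.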